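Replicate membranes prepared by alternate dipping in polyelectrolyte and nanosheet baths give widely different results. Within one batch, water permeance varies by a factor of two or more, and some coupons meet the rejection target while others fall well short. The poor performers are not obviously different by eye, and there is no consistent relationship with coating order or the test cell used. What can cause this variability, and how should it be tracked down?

The likeliest cause is scattered small defects, since a tiny leaking area can spoil rejection without being visible. Check these sources in order:

1. The support may vary or have partly dried. Wash out preservative, keep it wet, measure each coupon's permeance before coating, and reject those more than about 15% from the median.

2. Aggregates or bubbles may interrupt coverage. Centrifuge the dispersion gently, rinse thoroughly to prevent carryover, and hold coupons apart with consistent agitation.

3. Handling or sealing may damage the film. Remount a poor coupon and a good one twice. Large changes implicate mounting, so check the O-rings and backing.

4. Testing may start too early. Compact to steady flux, allow dye adsorption to saturate, and fix temperature and stirring.

The quickest clue is to plot rejection against permeance from your existing data. High permeance with low rejection suggests leaks, whereas varying permeance at similar rejection suggests support or thickness differences. Then filter a dye through the failures and inspect both faces. Spots indicate pinholes, a rim indicates the seal, and broad patches indicate uneven or detached coating.

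Next, follow about ten numbered coupons from bare support to final test, recording their positions on the roll. If the supports match but scatter persists, add two or three bilayers, accepting some loss of permeance. If you find film floating in the storage water, instead try drying fresh coupons at 60 °C for 10 minutes before immersion, without dehydrating the support. This helps MoS2 coatings adhere to sulfonated polysulfone blends, but may not suit other materials, so compare with undried coupons.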